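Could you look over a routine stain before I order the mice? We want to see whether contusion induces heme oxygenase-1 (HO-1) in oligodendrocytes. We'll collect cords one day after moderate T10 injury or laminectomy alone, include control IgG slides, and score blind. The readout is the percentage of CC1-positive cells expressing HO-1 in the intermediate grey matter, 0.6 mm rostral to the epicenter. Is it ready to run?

Your denominator is defined by one marker, and the treatment could change who carries it. Whenever a new population enters a marked pool, the pool's average can shift without any original member changing. In brown fat from chilled mice, the standard macrophage marker also captures dendritic cells, which probably supply most of the division credited to macrophages.

Here the entrants would be neurons. If, purely for illustration, they made up a quarter of your pool and all expressed HO-1, you would report 25% positivity with none in oligodendrocytes.

So it needs an addition. Limited evidence shows that grey matter neurons near a contusion can acquire CC1 staining within 24 hours, while sham grey matter and injured white matter remain interpretable. Neither laminectomy controls nor IgG slides can exclude this. Co-stain with NeuN to estimate the overlap in each group, and score white matter separately. Because injury can weaken NeuN, count grey matter cells as oligodendrocytes only when they have both CC1 and nuclear SOX10, then see whether the induction survives.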